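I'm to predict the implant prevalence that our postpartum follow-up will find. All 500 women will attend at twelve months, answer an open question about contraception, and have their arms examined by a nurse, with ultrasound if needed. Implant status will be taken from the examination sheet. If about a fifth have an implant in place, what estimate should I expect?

An open question about something fitted months earlier gives me pause. Long-settled arrangements can go unmentioned, probably because they don't feel like current behaviour. Naming methods can double implant reports, and overall modern gains can rival or exceed traditional ones. The literature is mixed, so a survey relying on answers should check that locally.

But such an undercount needs the measurement to pass through a woman's report. Ours comes from examining everyone, and an unmentioned implant is found just as readily as a mentioned one. I'll expect about 100 implants, or 20%, and tally the examination sheets as planned, with no correction.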